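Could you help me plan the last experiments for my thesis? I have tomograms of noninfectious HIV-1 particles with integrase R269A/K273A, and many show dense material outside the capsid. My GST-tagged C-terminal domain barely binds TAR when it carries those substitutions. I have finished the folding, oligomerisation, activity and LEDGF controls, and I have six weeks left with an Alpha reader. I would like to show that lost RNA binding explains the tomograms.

Spend that time measuring INI1/SMARCB1 binding beside RNA binding. Your substitutions weaken both about equally, which your controls cannot reveal. Switching to K264A/K266A brings the same problem.

Start by purifying His-SUMO-INI1(183–304) and making W235F and W235E domains, which respectively keep and lose both interactions. Find subsaturating concentrations with wild type, then test every domain against INI1 and biotinylated TAR at about 100 mM NaCl. Express each result as (mutant − background)/(wild type − background). This is your priority.

Then run competition both ways on wild type, with an unrelated stem-loop control, and fit four-parameter curves. Expect similar IC50 values. Finish with full-length pull-downs and, if time permits, INI1 blots of equal particle amounts.

Claim RNA selectivity only if INI1 binding stays close to wild type and W235F, given your replicate scatter. I expect it to fall, in which case your thesis should say that the shared surface matters for maturation and the responsible partner is unresolved. Skip the INI1 knockout, since impaired particle production would confound it.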